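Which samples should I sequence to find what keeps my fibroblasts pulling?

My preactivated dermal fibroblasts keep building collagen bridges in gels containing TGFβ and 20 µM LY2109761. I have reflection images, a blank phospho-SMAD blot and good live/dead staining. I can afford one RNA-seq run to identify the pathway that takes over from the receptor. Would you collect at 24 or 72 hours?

Hold off, because you may end up sequencing a drug effect. At 20 µM, LY2109761 can itself induce MEK–ERK-dependent remodeling in living, SMAD-silent cells, whereas roughly 2 µM suppresses remodeling.

First image bridges at 0, 0.25, 0.74, 2.2, 6.7 and 20 µM, both with and without TGFβ, keeping DMSO constant. The evidence for this U-shape is narrow, so your turning point may differ. If bridges disappear at intermediate doses and form with the highest dose alone, your result gives no reason to hunt for a replacement pathway. Sequence for one only if remodeling survives SMAD-silencing doses that cause none themselves.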